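Glance at a flow cytometry plot from human liver, and you might dismiss every CD14-positive cell as a monocyte. That works well enough in blood. In liver, however, some vigorous CD8 T cells carry CD14 too, and you would throw them away. A marker is only known to be exclusive among the cells that someone has checked.

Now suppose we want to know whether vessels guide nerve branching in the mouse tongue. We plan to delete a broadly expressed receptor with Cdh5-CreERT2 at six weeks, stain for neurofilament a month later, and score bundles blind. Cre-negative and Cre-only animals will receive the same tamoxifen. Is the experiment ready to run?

Here too, one marker chooses the cells, and whatever shares it gets the same treatment. The gate discarded unintended cells, and our driver may mutate them. The match isn't exact: those T cells probably borrow their protein, whereas a driver needs an active promoter, so we must look at recombination itself.

In back skin, the perineurial sheath around nerves makes VE-cadherin, the Cdh5 product, and is recombined by this driver. Receptor loss there can alter branching. For adult tongue this is only a suspicion, but we risk giving vessels credit for the sheath's work, and neither control would tell us.

So first cross in a sensitive reporter and use the planned tamoxifen regimen. Stain thick sections for CD31 and neurofilament, and search single confocal planes for labelled, CD31-negative tubes enclosing axons. If these express the receptor and lose it, a nerve phenotype implicates Cdh5-expressing cells collectively. Favouring vessels then requires a driver shown to leave perineurium alone.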